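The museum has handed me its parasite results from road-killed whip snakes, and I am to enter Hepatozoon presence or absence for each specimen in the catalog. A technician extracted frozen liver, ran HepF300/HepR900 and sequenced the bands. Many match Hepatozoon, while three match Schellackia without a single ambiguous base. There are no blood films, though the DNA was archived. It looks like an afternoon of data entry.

I can't enter "absent" for those three. Whatever their intended target, these primers prefer eimeriorinids such as Schellackia over Hepatozoon in a shared extract, so a doubly infected snake could yield exactly this unambiguous sequence. I'll catalog Schellackia and mark Hepatozoon as unresolved.

With no films to search for gamonts, I need another assay on the archived DNA, either hemogregarine-specific HEMO PCR or qPCR with a melt curve. A verified positive makes the specimen a co-infection. A negative earns only "not detected in liver," since a light infection could still escape.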